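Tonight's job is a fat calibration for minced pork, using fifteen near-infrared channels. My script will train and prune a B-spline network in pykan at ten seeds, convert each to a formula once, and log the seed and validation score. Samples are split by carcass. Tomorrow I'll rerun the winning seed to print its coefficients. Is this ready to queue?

Leakage between related samples is covered by the carcass split.

But I'm discarding a result on the assumption that I can rebuild it, and the rebuilding involves picking winners among close competitors. Such picks can turn tiny arithmetic discrepancies into different answers, even with all randomness pinned down.

Pykan picks a function for every edge and fits its constants, probably magnifying floating-point noise as it goes. The network can come back with the same score to six decimals and yield a worthless formula. Tonight's winner might be a lucky conversion that I never see again.

It isn't ready, since a seed is no substitute for a stored equation. The script must write out every formula as soon as it exists. It should also log validation fidelity, the formula's R² against the network's predictions, counting anything under roughly 0.5 as a failure. That cutoff catches only disasters, so accuracy still matters. Then I'll repeat the best, the worst and one other seed about six times each, in the same and fresh processes, and choose among the saved formulas before opening the test set.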